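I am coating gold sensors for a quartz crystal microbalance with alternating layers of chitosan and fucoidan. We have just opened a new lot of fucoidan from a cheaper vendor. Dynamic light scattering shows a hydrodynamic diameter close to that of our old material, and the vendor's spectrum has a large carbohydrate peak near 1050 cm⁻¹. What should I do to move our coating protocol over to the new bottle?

Matching size and carbohydrate peaks is the usual way to accept a replacement, but neither identifies fucoidan. Trace aggregates scatter strongly, and mannitol also absorbs near 1050 cm⁻¹. Before coating, check the untouched powder for sulfate absorption at 1210–1260 cm⁻¹. Have its sugars quantified after hydrolysis and its carbon and sulfur measured, then estimate sulfates per residue as 2.25 × (%S/%C). Proceed if fucose is a major component and both sulfate measurements agree, ideally beside verified material. If fucose or sulfate is absent, replace the bottle, since purification cannot supply missing polymer.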